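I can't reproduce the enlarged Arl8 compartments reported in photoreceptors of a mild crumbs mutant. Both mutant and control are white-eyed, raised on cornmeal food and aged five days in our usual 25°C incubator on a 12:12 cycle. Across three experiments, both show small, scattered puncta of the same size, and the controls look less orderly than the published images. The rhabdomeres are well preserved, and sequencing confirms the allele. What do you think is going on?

My best bet is that your incubator is too dim. Your untidy controls are the clue, since Arl8 compartments line up reliably along the rhabdomere bases only with bright days. The mutant's enlargement also needs light, probably because Rh1 turnover loads the degradative pathway. A few hundred lux may be too little even for white eyes, although the minimum is unknown.

I would work through the possibilities in this order:

1. Measure the light at your vials and aim for 2,100 to 2,500 lux, still at 25°C. Keep the 12 hours of darkness, since constant light makes controls form clusters too and erases the difference. This mild allele stays intact for ten days on that cycle, though other mutants may not. Always dissect about six hours after lights-on.
2. Compare food and age. Cornmeal recipes differ in carotenoid content, which affects how much Rh1 needs clearing, and a mild phenotype may emerge later on yours. Try the authors' recipe and add a ten day sample.
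3. Make sure the puncta are really Arl8. Identical scattered dots could be background or poorly preserved compartments. Include a no-primary control and ideally an Arl8 knockdown, then match the published fixation, detergent and imaging depth.
4. Consider genetic background last. Sequencing confirms the allele but cannot exclude accumulated modifiers, so test it over a deficiency or obtain a fresh stock.

For the next attempt, split siblings of each genotype as late pupae between darkness, your usual cycle and the bright cycle. Dissect at five days, handling the dark group under dim red light, and stain everything together for Arl8 and Rh1, with phalloidin to confirm intact rhabdomeres. Measure compartment area and intensity blind in eight to ten flies per group.

If the controls become orderly and the genotypes separate under bright days, you have your explanation. If controls form many large clusters, suspect excess exposure or light leaking in at night. If nothing changes, ask the authors for fixed retinas to stain beside yours, which will separate a staining problem from a difference in the flies.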